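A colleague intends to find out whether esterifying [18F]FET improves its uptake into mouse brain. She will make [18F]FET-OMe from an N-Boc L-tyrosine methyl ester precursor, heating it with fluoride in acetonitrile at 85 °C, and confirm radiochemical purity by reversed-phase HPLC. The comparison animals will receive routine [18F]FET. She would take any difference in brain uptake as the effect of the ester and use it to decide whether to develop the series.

That reading would credit the ester with a difference that could come from stereochemistry. The Boc methyl ester emerges from heated labeling nearly racemic, probably through the action of base, while routine [18F]FET is essentially all L. Her purity check cannot reveal this. Tosylate elution will not rescue it either, and makes the yield lower and less consistent.

Before booking animals, she should establish enantiomeric excess, ee = 100 × (S − R)/(S + R), on a chiral HPLC system that resolves a racemic standard. If the esters coelute, she can hydrolyze the product in 6 M HCl at 120 °C for 10 minutes beside a standard of known ee, neutralize, and use a teicoplanin column. The precursor hydrolyzes to complex mixtures, so a similarly made fluoroethyl analog should supply the estimate of starting ee. A low value there calls for fixing the synthesis.

For loss during labeling, an N-trityl analog is the first thing to try, though success is not assured. I recommend postponing the mouse comparison until both tracers have comparably high measured ee.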